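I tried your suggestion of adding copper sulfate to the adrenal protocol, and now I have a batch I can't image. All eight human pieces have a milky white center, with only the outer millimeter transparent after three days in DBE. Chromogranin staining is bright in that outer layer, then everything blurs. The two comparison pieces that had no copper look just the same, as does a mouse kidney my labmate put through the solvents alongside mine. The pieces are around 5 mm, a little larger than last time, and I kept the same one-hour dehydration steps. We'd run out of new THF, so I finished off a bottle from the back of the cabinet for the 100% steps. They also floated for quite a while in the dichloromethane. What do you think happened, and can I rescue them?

This is almost certainly residual water, and the pieces can usually be rescued. The untreated pieces and kidney rule out copper. My first suspect is the old THF, which absorbs moisture once opened, compounded by steps too short for 5 mm tissue. Leftover lipid could contribute in adrenal, but explains the kidney less well.

Old THF can also contain explosive peroxides. Ask your safety officer about the bottle and waste, don't let either evaporate, and don't touch the bottle if you see crystals.

Try this on one piece first:

1. Wash out the DBE in fresh, anhydrous, BHT-stabilized THF for two to three hours.
2. Give it three more changes over 24 hours, including one overnight, rocking in a full, tightly capped vial.
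3. Move it to fresh dichloromethane for about three hours, changing once, and continue until it sinks.
4. Clear in fresh DBE for one to two days.

If the center improves only partly, repeat with longer THF and dichloromethane steps, or cut it into 2 mm slabs. Alexa-type dyes generally tolerate this. A transparent but unstained core would point to a separate antibody penetration problem.

For the next batch, allow three to four hours per dehydration step, with the last overnight, and treat prolonged floating as a cue to go back to dry THF.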